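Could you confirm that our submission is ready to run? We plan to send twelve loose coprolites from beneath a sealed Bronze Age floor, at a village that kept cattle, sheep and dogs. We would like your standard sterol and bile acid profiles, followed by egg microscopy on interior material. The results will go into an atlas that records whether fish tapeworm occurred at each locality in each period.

Your plan labels loose specimens by a single chemical signature, at a place with several possible producers. If another source shares a signature, its contents get credited to the wrong owner. Coprolites with human-looking lipids can be rich in dog DNA, possibly because dogs ate human food or faeces, so a count of human infections could include canine ones.

That may well apply to some of your twelve. Your atlas, however, records only place and period. A tapeworm egg sealed under that floor gives the same entry whether a villager or a village dog passed it, and host DNA would not change it.

Send the samples as planned. We will run the lipids and microscopy, and you can enter any secure egg identification as local presence of the parasite.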